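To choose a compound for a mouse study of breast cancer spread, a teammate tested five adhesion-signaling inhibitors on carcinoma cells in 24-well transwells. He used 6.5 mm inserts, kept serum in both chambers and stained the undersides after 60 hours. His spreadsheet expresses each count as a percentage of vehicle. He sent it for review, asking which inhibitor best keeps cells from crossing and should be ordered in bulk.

The natural first move is to sort the spreadsheet and buy the compound with the lowest count. My review advised against it. In such a long assay with serum throughout, cells can traverse the membrane and fall away, and adhesion inhibitors may promote exactly that. His apparent winner might simply shed cells into the well, while an apparently neutral compound might let more through. The purchase should wait for lower-well counts. If he has thrown those wells out, his ranking concerns underside retention only.

I recommended a repeat with equal serum conditions and separate wells ending at 24, 48 and 72 hours. He should take out each insert without jostling it and count the underside, then collect and pellet the medium beneath to count viable suspended cells. After fixing the floor in 70% ethanol and washing it gently twice with PBS, he should count some eight random fields at 100×, imaging the full floor wherever cells are scarce or bunched.

Every field mean must be multiplied by surface area divided by field area, with about 0.33 cm² for the membrane and 1.9 cm² for the floor. Otherwise fallen cells are undervalued roughly sixfold, which flatters the very compounds that cause shedding. The new spreadsheet should give U for the underside, D for floor plus suspended cells, and the missed fraction D/(U + D). It should be ranked on U + D.

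A compound that reduces U but preserves the total probably weakens anchoring without blocking passage. One that leaves U alone and raises D has increased the population below. The original readout is adequate if D proves negligible for every group.

Even a reduced total could reflect killing or slowed growth, so the shortlist needs viability checks and a repeat with mitomycin C titrated to prevent division without toxicity. I also asked for a wound-closure test of motility, and noted that none of these counts alone predicts metastasis.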